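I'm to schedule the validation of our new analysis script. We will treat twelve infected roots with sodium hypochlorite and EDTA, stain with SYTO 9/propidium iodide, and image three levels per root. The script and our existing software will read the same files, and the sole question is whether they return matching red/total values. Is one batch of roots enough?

Those pixels will include a porous solid, and such solids can hold stain intended for cells. That misleads whenever the total signal is credited to the cells. Here, hypochlorite and EDTA can leave even bacteria-free dentin staining red, probably through dye retention in eroded matrix. The colour fades with depth and inflates apparent killing.

It may well appear in my images. But both programs receive identical pixels, and I am drawing no conclusion about disinfection. Whatever makes a pixel red, they should add it up alike. Any disagreement must come from the software or its settings.

I'll book the one batch, run all 36 images through both programs with the same regions and thresholds, and examine the paired differences.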